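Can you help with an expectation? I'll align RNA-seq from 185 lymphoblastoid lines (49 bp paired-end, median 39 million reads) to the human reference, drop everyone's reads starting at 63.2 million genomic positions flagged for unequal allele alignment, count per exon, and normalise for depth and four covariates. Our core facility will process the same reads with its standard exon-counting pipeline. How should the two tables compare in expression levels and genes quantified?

The two tables should agree closely. Expect very highly correlated expression levels and nearly the same set of quantified genes, with slightly lower raw counts and slightly fewer exons passing threshold in yours. This assumes comparable annotation, counting rules and thresholds, and that you compare them at the same stage of normalisation.

Removing 63.2 million positions sounds drastic, but it is only about 2% of the genome. The share of exonic reads lost need not be exactly that, since flagged sites follow variation and repeated sequence, but it should be of the order of a few percent. Most exons will lose few reads or none. Even a 10% loss is only about 0.15 on a log2 scale, whereas expression spans several orders of magnitude. You also drop the same positions in everyone, so an affected exon generally loses a similar fraction across lines, and depth normalisation absorbs the overall reduction.

At a median of 39 million reads, well-expressed genes will stay comfortably above any usual threshold. Those that disappear will mostly be borderline already. A small set of exons densely covered by flagged positions, such as those in HLA genes or around common indels, will fall noticeably below the core's values.

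A scatter plot of mean log counts, made before covariate adjustment, should show a tight diagonal with a thin tail of exons that are lower in your table.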